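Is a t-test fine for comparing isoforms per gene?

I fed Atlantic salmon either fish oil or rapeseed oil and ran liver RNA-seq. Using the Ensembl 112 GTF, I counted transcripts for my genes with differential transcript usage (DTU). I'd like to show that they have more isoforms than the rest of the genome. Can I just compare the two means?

The counts need attention first. Make a frequency table from the entire GTF and you should see it end at ten. That looks like an annotation limit, though the explanation is unconfirmed. A gene listed with ten could have had further models omitted, so ordinary means may understate isoform-rich groups.

Mark your last histogram bar "10+" and give the percentage of each group that falls in it. Drop those genes from both groups when averaging, while retaining them in the DTU analysis itself. Be clear that you are now describing genes with nine or fewer transcripts. Dropping the tens pushes means down further and is not a proven bias correction.

Also replace "the rest of the genome" with genes that passed your DTU filters. Single-isoform genes can never show DTU, so including them builds in a difference.

For significance, use a Wilcoxon statistic and shuffle group labels within expression bins. Do this twice, omitting the tens and then including them as ties. If the answers conflict, say that your finding hinges on those ambiguous genes.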